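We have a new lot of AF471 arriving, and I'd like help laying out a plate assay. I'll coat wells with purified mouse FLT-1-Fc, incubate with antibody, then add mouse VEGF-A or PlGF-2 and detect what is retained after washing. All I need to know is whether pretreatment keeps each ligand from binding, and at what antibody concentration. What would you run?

Run an ordinary blocking assay for each ligand. Trouble arises when an antibody is expected to clear ligand that is already there: on preloaded mouse FLT-1-Fc, AF471 decreases VEGF-A signal while PlGF-2 signal remains. Your antibody meets empty receptor, and you are asking only about prevention, so you have no need for a preloading experiment.

1. Coat replicate wells with FLT-1-Fc and a matching set with Fc alone. Block both identically. The receptor-free set measures ligand that adheres to the plastic, Fc or blocker.
2. Titrate each ligand without antibody, and choose a concentration that gives a clear receptor-dependent signal in the linear range. If the two coatings read nearly alike, improve blocking or detection first.
3. Add a dilution series of AF471 to both sets, with matched control IgG and no-antibody wells alongside. Use one preincubation time throughout, such as an hour at room temperature.
4. Add VEGF-A or PlGF-2 to separate wells while maintaining the antibody concentration. Incubate for a fixed period, such as two hours.
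5. Wash, detect retained ligand, and subtract the corresponding Fc-only value from each receptor value.
6. At each dose, calculate percent inhibition as 100 × (1 − net signal with AF471 / net signal with control IgG).
7. Plot inhibition against log antibody concentration for each ligand separately. Fit a half-maximal concentration if the curve covers enough of the range, and repeat on another day to check consistency.

A dose-dependent fall that is absent with control IgG shows that pretreatment prevents that ligand from binding. If there is no fall despite good receptor-dependent signal, report no blocking over the range tested. State the ligand concentration and order of addition, since the apparent potency depends on the conditions. Accept the lot for each ligand it blocks, and use the lowest concentration on that ligand's inhibition plateau.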